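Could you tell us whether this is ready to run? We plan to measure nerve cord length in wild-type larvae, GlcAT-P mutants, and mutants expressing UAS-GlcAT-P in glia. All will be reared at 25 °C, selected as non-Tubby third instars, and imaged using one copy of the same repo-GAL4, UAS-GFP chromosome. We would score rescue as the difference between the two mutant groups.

With any rescue, I check whether the means of expression arrives together with the gene, because its own effects would then be mixed into the answer. Your driver is certainly capable of that. It is a lethal insertion in repo, and one copy can add nearly half to cord length in this mutant, possibly by lowering repo dosage. Against driverless mutants, a good rescue could look like none.

For that to happen, however, one group must lack the driver. Your imaging chromosome puts it in every larva at the same dose. Whatever it does to the cord is already in your baseline, and the mutant groups differ only by the rescue transgene.

Go ahead with the three groups as written. Subtract the rescue mean from the other mutant mean, give the confidence interval, and use the wild types to show how complete the correction is.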